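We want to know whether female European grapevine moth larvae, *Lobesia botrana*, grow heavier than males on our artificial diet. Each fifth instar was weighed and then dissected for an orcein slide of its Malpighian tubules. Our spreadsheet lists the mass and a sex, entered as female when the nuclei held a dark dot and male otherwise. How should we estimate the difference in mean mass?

Work out first who ends up in each group. The dot is condensed W chromatin, which in this species is distinct in third instars but can vanish from the large nuclei of fifth instars, however good the stain. Your "males" may therefore include females.

Suppose there are f females and m males, and a fraction s of females show the dot. Females then make up this share of the negatives:

q = f(1 − s)/[m + f(1 − s)].

If detection is unrelated to mass, the negatives average q × female mean + (1 − q) × male mean. Subtracting that from the female mean gives

observed difference = (1 − q) × true difference.

The contrast shrinks. If heavier females lose the dot more often, it could even reverse. No established value of s exists, and measuring it would not reveal which rows are wrong.

Relabel the negatives as undetermined. Weigh a fresh batch, then identify testes or ovaries, or rear each larva separately and sex the pupa. Compare the means using those labels.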